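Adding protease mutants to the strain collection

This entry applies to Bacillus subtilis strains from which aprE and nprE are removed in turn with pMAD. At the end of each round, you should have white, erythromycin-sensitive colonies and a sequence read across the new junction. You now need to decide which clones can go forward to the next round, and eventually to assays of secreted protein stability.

1. Colony-purify several independent candidates and mark their stocks as provisional, because some may fail.
2. Confirm the deletion with primers outside the homology arms, and confirm plasmid loss by backbone PCR. These reactions cover only the native locus and the vector.
3. Run the deciding PCR with both primers inside the deleted sequence. Even a single-copy gene can acquire a copy elsewhere during construction, pass step 2 and possibly still supply protease. Avoid the arms, retained coding ends and stretches shared with related proteases, which could amplify in a true knockout.
4. Include parental DNA to prove that the primers work, and water to reveal contamination. Amplify an unrelated locus from each candidate to show that its DNA is usable.
5. Accept clones with no internal product and correct controls. Restreak positives and retest fresh DNA, since mixed cultures and contamination also give bands. Discard those that stay positive.
6. Repeat after each round, and reconfirm both deletions in the final strain. Displaced copies are thinly documented and their frequency is unknown, so rely on your own gel.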